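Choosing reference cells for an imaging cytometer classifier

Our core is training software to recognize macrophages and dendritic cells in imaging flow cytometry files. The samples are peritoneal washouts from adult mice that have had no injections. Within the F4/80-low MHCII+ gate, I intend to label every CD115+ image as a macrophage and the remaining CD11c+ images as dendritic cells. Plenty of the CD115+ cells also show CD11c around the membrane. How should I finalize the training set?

Fix the labels first, or your classifier will learn to call some dendritic cells macrophages. Images positive for both CD115 and CD11c come from two lineages, and neither CD64 nor CD206 sorts them out adequately. Prepare fixed, permeabilized samples with a RELMα antibody, plus an identically treated control without it. Among those double-positives, label cells with internal RELMα as monocyte-derived macrophages and those without it as probable dendritic cells. These labels rest on sparse, population-level evidence, so expect some individual errors and validate the groups by CCR2 or Flt3L dependence.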